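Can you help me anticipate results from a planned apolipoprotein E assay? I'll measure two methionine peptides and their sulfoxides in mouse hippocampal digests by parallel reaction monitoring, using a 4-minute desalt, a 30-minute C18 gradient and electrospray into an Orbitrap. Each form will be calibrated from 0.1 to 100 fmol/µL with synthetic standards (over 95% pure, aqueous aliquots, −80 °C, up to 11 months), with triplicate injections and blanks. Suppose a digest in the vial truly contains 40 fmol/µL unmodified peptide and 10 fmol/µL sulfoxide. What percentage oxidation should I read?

The true fraction is 10 out of 50, or 20%, so I'm looking for anything that would shift it. The instrument responds to ions of a given mass and fragment pattern at a given retention time. The two forms may ionise differently, but separate calibration handles that, and both concentrations are within range.

Could the standards have oxidised? Aliquots at −80 °C should change slowly, and I'd roughly expect a few percent at most over 11 months. Even if 5% of the unmodified standard had converted, my 40 would read as about 42, giving 19%. With both standards mixed equally, the extra sulfoxide would bring that to about 18.5%. A serious distortion needs much more oxidation than this storage makes likely.

What would I see if the vial held no sulfoxide? Electrospray can create some, but it appears at the unmodified peptide's retention time, whereas existing sulfoxide normally elutes earlier on C18. A 30-minute gradient should separate them. Oxidation during desalting could join the real sulfoxide peak, but four minutes should produce little. Even 2% conversion would add only 0.8 fmol/µL, moving the answer to about 21–22%. That background would matter for a sample near 1% oxidation, but is small here, and injecting the unmodified standard alone would show its approximate size.

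I'd expect to read about 20% oxidation for each peptide, within roughly two percentage points given accurately assigned standard concentrations. I'd calculate it as sulfoxide divided by the sum of both calibrated concentrations, integrating the sulfoxide at its own retention time and including both diastereomer peaks if they separate.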